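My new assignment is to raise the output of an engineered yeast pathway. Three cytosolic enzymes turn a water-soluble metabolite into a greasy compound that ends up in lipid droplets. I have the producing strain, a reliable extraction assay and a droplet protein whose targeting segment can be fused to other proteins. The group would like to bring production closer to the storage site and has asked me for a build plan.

It is tempting to put all three enzymes on the droplet so that intermediates pass directly between them. But the surface is limited, and anchored proteins seem to compete for it. Even two individually useful fusions can together lose more than half the yield of the better one. If I stack anchors successively, I also cannot tell crowding from a fusion that cripples its enzyme. I will begin with one anchor per strain.

First I need to know whose substrate most prefers oil. That is probably the last enzyme. If I am unsure, I will calculate each substrate's solvation free energy in triacylglycerol minus that in water, allowing for ionization at cytosolic pH, and choose the most negative.

Direction matters too. I can make oriented anchors by deleting one arm of the hydrophobic hairpin. The hinge, with its proline and positively charged residues, has to stay for targeting to work. I will attach each anchor at an end the enzyme tolerates.

My four strains will be the parent, the last enzyme pointing inward, the last pointing outward, and the first pointing outward. Pointing an enzyme inward when its substrate lives in water could stop production. The middle enzyme can wait. If I get only one working anchor, I will try it on each enzyme separately.

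Along with assaying product, I will look for droplet localization under the microscope. Proteinase K treatment of gentle lysates, followed by blotting, should remove outward cargo and spare inward cargo, although that is indirect evidence.

Then I can combine the fusions that helped. Other labs see mixed effects from co-anchoring, so I must grow each combination beside both the best single fusion and the parent. I will also compare protein bands between single and combined strains. Weaker bands would suggest competition, especially if oleic acid enlarges the droplets and brings some product back.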